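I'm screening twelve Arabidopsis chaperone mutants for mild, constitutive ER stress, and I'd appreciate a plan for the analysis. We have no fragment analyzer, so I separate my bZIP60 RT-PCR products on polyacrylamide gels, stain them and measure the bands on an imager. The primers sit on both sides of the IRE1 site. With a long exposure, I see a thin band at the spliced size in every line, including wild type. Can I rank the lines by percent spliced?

Hold off on ranking. Copying the bZIP60 double hairpin by PCR can create that band from unspliced molecules, whatever instrument displays it. Put replicate genomic DNA reactions on every gel, amplified identically and matched approximately for unspliced template. Subtract their spliced-size signal, and rank only lines more than three standard deviations above mean background. Use template dilutions to check whether the unspliced band saturates, since that inflates percentages. If it does, calibrate the thin band against diluted in vitro transcribed spliced RNA, processed like your samples, and compare background-corrected copies per microgram.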